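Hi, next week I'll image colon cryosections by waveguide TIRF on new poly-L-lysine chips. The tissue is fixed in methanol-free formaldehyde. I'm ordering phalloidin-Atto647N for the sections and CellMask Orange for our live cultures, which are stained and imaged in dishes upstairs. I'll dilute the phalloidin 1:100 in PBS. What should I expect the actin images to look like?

Methanol fixation can ruin phalloidin binding, but your fixative avoids that. Your order did make me pause, because labels that meet on a specimen can leave deposits, and surface illumination exaggerates them. When phalloidin and CellMask are used on the same section, bright spots appear on the waveguide and can be mistaken for actin.

That requires both stains on the chip, and your CellMask goes only into culture dishes. Phalloidin alone doesn't produce those spots, even with Atto647N attached. Expect signal that follows the anatomy, strong along the brush border and in smooth muscle. Go ahead normally: remove the sucrose-methylcellulose with three 10-minute PBS washes at 37 °C, stain for 15 minutes, wash twice for 5 minutes, and mount.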